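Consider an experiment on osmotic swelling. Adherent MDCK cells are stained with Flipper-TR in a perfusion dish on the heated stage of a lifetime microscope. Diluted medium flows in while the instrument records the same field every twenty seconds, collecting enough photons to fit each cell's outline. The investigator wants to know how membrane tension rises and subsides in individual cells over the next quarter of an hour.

Lifetime traces like these arise because tension changes lipid packing around the probe, and the signal reverses as the cell recovers. A brief response can therefore be lost when cells must be collected, carried or settled before imaging. In those circumstances, one can stain them alive and fix them while perturbed, checking preservation with an identically fixed osmotic pair.

Here the cells are already under the objective when the medium changes, and frames arrive quickly compared with a response lasting minutes. Ordinary live imaging is the right choice. Fixing would also end the individual histories that the investigator wants.

Record several baseline frames, switch the medium, and continue through recovery at constant temperature and focus. For each cell and frame, select the membrane and fit I(t) = A1·exp(−t/τ1) + A2·exp(−t/τ2). Take the component with the greater photon share, subtract that cell's baseline, and plot the difference against time. A dish perfused with undiluted medium controls for flow and illumination. Report each cell's peak and recovery time, reading a reversible increase as consistent with temporarily raised tension.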